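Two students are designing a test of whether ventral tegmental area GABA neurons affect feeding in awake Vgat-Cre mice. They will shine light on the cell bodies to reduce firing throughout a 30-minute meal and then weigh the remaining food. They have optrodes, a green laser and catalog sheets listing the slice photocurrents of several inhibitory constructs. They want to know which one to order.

Currents measured in slices do not establish how long inhibition lasts in a living mouse.

**Which construct suits this meal?** They should order eNpHR3.0, which can suppress these neurons for 30 minutes at about 10 mW.

**Why not the powerful eArch3.0?** Its effect can ebb within a minute, even when brief pulses work, masking a role in feeding.

**Is the choice guaranteed?** No, evidence is scant and findings vary by lab. They should track 100 × light-on firing / light-off firing across matched meals, first by seconds and then by minutes, confirming that early suppression persists.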